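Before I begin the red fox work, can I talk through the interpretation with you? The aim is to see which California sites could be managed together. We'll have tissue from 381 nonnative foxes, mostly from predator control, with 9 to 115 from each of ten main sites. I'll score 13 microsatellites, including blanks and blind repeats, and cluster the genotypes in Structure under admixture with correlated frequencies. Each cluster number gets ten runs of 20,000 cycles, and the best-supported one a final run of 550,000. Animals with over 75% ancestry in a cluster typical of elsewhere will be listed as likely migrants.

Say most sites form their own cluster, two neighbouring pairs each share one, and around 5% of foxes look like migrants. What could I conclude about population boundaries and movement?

That would read as a set of largely separate local populations, with two larger units spanning neighbouring sites and occasional movement among them. Your 5% is about 19 foxes.

What gives me pause is the range of 9 to 115 animals per site, because Structure can fold a thinly sampled site into its neighbour. But that tends to hide boundaries, and you'd be resolving most sites anyway, so the overall subdivision would stand. It would matter for a shared cluster only if that pair included one of your smallest samples, in which case I'd treat that pairing as provisional.

The 75% rule mostly picks out animals that moved themselves, since offspring of a migrant and a resident should be near 50%. It therefore indicates dispersal, without telling you how often the newcomers breed.

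I'd conclude that movement is limited but real, and use the clusters as working management units, with each pair managed together. Local control should be feasible, with some recolonization expected, and the migrants' assignments suggest where it would come from.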